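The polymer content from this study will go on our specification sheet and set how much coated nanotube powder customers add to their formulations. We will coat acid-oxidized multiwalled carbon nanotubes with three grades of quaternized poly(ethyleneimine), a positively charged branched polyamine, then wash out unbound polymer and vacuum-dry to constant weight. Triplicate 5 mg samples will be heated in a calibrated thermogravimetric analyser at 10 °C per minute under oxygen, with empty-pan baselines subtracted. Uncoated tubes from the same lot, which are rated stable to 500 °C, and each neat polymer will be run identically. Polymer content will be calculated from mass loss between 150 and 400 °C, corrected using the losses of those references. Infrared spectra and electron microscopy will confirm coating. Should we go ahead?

Your calculation assumes that the tubes and polymer lose mass together just as they do apart, so that is what needs examining.

Washing removes free polymer, but it can also remove counterions, because carboxylate groups on the tubes take their place. The bound material then differs somewhat from your neat reference. That bias is limited by how many charges pair with the surface, and is probably secondary. The dried powder will also pick up water during loading, but most of that leaves below 150 °C, so using the dry mass deals with it. Acid oxidation adds groups that decompose within your window, and the uncoated reference should account for most of their loss.

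The harder question is whether the tubes stay intact once coated. Their 500 °C rating describes bare material. In your samples, polymer will decompose and oxidize directly against defective carbon walls in oxygen, releasing heat and reactive fragments, with the remaining counterions alongside. A milligram of polymer can release roughly 20 joules, whereas warming the whole sample by 100 °C takes about half a joule. Much of that heat will escape, but local heating and surface chemistry could start the tubes burning below 400 °C. Neither reference contains that contact, so the lost carbon would be counted as polymer.

Suppose a powder contains 20% polymer that volatilizes completely. If just a tenth of the tubes also burns, you would report 28%, and customers would get nearly 30% less polymer than intended. Triplicates could agree closely on that wrong value, while infrared spectra and microscopy would only confirm that a coating exists.

I would not go ahead with this as the specification method. Early tube combustion is a credible risk, though I cannot predict its size for each grade. Run the samples and references under nitrogen instead, correcting for polymer char, and check each grade by elemental nitrogen analysis against the bare tubes and neat polymer before you print a figure.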